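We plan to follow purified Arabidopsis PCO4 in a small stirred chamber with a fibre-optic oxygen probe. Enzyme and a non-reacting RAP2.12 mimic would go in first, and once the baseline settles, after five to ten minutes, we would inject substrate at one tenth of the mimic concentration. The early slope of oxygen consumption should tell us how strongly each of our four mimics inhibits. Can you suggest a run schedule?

Pair every planned run with one in which the mimic enters through the syringe together with the substrate. Your baseline period is a preincubation, and PCO4 held with an unreactive mimic runs several times faster than PCO4 held without it. Your slopes would therefore suggest activation. Delivered together, mimic and substrate give less than a doubling, or no increase. Pairing the runs will show whether order is responsible, which is likely but not yet established.

First, choose one settling time and temperature for all held runs. Keep final enzyme, iron, ascorbate, TCEP, substrate and mimic concentrations the same in both arrangements, along with injection volume and starting oxygen. Record enzyme-free blanks so that you can subtract background oxygen consumption.

Second, alternate runs with mimic in the chamber and runs with mimic in the syringe. Give each arrangement a vehicle run and a run with an equally concentrated unrelated peptide, which may itself raise the rate modestly.

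Third, let a chamber settle with substrate but no enzyme, and start it with PCO4 diluted that moment. Do this with and without mimic. These runs show what the enzyme can do before it has spent minutes in dilute solution.

Fourth, divide every corrected slope by its own vehicle slope, and judge any gain against the unrelated peptide. Where the two arrangements give the same ratio, order is unimportant for that mimic.

Fifth, look at the slopes themselves. Enzyme that settled with mimic and exceeds both fresh runs and the settled control is showing signs of real activation. If it only approaches fresh enzyme while the settled control declines, protection can account for the result.

Deal with any decline first, for instance by trying a shorter stay in the chamber. If prior contact still increases the slope, try co-injection as your main schedule, and retain separate mimic-first runs for slow binders.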